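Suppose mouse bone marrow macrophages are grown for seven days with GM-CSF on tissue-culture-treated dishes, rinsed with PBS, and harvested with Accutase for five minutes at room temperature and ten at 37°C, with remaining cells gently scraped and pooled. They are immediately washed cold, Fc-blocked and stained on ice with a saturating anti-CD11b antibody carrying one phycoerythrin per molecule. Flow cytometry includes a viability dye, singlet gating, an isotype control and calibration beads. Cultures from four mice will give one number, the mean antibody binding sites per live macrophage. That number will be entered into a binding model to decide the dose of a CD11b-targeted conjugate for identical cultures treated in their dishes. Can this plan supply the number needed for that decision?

The assay counts antibodies bound to cells that have been enzymatically detached and suspended. The dosing model needs sites accessible on undisturbed cells in their dishes, so the plan depends on those quantities being close.

The counting itself is well protected. Saturation, one phycoerythrin per antibody and calibration beads allow fluorescence to be converted to antibodies bound. Fc blocking and the isotype address nonspecific binding, and gating removes dead cells and doublets. Pooling the scraped cells avoids selecting only weakly attached ones. GM-CSF cultures are heterogeneous, but a mean is suitable for estimating total binding capacity in equivalently rinsed dishes.

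The harvest is harder to dismiss. Accutase is proteolytic, and nothing stated shows that this CD11b epitope survives fifteen minutes of exposure. A cell could lose sites while remaining alive and clearly positive. The error could also run the other way, because CD11b is an adhesion integrin with an intracellular pool. Warm detachment may bring stored molecules to the surface, and it exposes those previously facing the plastic. Cold staining limits subsequent trafficking but preserves whatever the harvest has already changed.

Neither beads nor isotype would detect these changes, and four mice would share the same bias. Its size is unknown, and opposing effects cannot be assumed to cancel. That might be tolerable for identifying macrophages, but here the absolute count feeds directly into a dose calculation.

As written, the plan cannot be relied on to supply that number. I recommend Fc-blocking and staining the cells to saturation while still attached and on ice, washing away free antibody, and then lifting them cold without enzyme for the same calibrated cytometry. Because this harvest may damage more cells, confirm that live recovery is high enough to represent the dish. That count of sites labelled before detachment is the one to enter into the model.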